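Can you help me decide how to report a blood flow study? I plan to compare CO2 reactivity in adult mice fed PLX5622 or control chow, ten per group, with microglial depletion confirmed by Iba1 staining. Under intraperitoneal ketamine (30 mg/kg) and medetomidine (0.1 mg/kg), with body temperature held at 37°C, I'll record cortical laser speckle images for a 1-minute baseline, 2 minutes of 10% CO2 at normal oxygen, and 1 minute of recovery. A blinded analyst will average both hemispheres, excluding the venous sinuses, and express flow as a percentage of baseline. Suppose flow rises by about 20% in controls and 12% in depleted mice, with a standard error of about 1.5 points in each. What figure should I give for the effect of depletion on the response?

Your comparison relies on the sedation acting similarly in both groups. Medetomidine constricts vessels and can lower CO2 reactivity, but both groups receive the same low dose, and a shared proportional damping cancels in their ratio. To create your result, it would have to suppress the response about 40% more in the PLX5622 mice. Nothing here suggests so large a difference, although your estimate does apply to this sedated state.

Normalising to baseline cancels fixed optical differences, but not differences in resting flow. If the absolute increases were equal, the depleted mice would need about 67% higher resting flow to explain the gap, which is unlikely. A smaller shift could matter if vessels approached maximal dilation, but a 20% rise normally leaves considerable reserve.

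I would report that the CO2 response was 8 percentage points smaller in PLX5622-treated, microglia-depleted mice (12% versus 20% above baseline). The standard error of that difference is about 2.1 points, giving a 95% confidence interval of roughly 3.5 to 12.5 points. You can add that this is a 40% reduction in the response, with a rough interval of 20% to 60%.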